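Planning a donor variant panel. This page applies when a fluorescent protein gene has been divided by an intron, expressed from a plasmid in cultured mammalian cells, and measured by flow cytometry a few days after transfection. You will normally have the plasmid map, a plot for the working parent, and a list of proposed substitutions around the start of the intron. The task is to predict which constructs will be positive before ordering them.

The usual first move is to mark every substitution at intron position one or two as dead. That badly overstates the loss, probably because strong neighboring bases preserve U1 recognition and plasmids are plentiful.

1. Compare the donor pair and both flanks (the final exon base and intron positions three to six) with consensus, since they act together.
2. Label a lone donor substitution with intact flanks "on", however rare it is in nature. Its positive fraction may rival the parent's.
3. Label two donor substitutions, or one plus a flank change, "off". Use the former for dark controls. Two altered flanks may also silence an unchanged donor.
4. Verify the labels in your cells with the parent and a transfection marker, because the supporting evidence covers only one intron and two lines.
5. Report brightness beside percent positive, since dimmer cells can still pass the gate.

Do not carry these labels over to weak donors, endogenous genes or patient variants without testing.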